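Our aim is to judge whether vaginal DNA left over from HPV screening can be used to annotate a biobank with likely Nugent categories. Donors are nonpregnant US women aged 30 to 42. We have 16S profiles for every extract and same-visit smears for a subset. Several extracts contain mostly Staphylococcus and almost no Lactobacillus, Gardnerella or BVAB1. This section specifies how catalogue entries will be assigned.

Entries will follow the smear results typical of each community subtype, identified by the most similar VALENCIA reference profile. Extracts dominated by Staphylococcus (IV-C4) or Enterococcus (IV-C2) will be listed separately as "most likely 0–3." Adding morphotype points would give 4–6 for their missing lactobacilli, but a small Lactobacillus read fraction does not reliably raise the score. Because evidence for these subtypes is sparse, we will check each against blinded readings of the available smears, counting donors and specimens. A low entry will imply neither Lactobacillus dominance nor health.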